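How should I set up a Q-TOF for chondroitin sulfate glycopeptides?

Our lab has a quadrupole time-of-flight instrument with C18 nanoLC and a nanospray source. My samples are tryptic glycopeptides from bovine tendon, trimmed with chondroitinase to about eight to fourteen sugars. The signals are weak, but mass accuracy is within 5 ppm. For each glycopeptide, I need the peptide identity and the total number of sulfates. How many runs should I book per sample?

The usual plan is a positive run for peptides and a negative run for sulfates, but it assumes that positive ionization strips sulfate extensively. The heavy loss actually occurs during collisional fragmentation, while gentle nanospray appears to preserve most of it. A second run spends scarce sample in a polarity that sequences peptides poorly.

Book one positive run, with low source and transfer energies. Search with the whole glycan as a neutral loss. Require three or more b/y ions, the bare peptide or a linker ladder, and m/z 362.11.

Take the sulfate count from the precursor, because fragments may retain none. After correcting its neutral monoisotopic mass M for adducts and other modifications, calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568. Here k counts disaccharides beyond the hexasaccharide, and an integer s should fit within 10 ppm.

This rests on one instrument setup without a direct polarity comparison, so check yours. Tendon decorin should show roughly one sulfate per GalNAc near the linker. Lighter forms that exactly coelute with heavier ones may indicate source loss. If it is substantial, soften the conditions and treat existing counts as minimums.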